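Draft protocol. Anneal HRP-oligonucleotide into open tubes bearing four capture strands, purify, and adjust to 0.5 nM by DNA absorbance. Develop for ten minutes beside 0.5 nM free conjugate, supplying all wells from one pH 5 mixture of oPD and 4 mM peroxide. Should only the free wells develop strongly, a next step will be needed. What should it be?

Comments. Stale peroxide would not explain that outcome, as the strong wells share the mixture. The draft does, however, treat a mole of vessels as a mole of unconfined catalyst. Unfilled vessels lower the average output, and confinement may change it further. Correctly folded tubes could thus look like a failed assembly.

Under these conditions tubes can run about fivefold slower than free conjugate, and slower again with TMB. Experience elsewhere is mixed, and well-loaded closed cages can achieve 9–10 times free turnover with ABTS at pH 7.5. With the cause unsettled, set the dose by measurement:

1. Prepare tubes at 0.1, 0.3, 1, 5, 10, 20 and 40 times the reference concentration, from independent loadings.
2. Add empty, non-capturing origami to the reference, matching buffer and solvent.
3. Mock-load and purify tubes without capture strands to reveal enzyme carryover.
4. Calculate r, the blank-corrected initial rate per mole of tubes divided by that of free conjugate.
5. Use 0.5/r nM tubes, and confirm the colour at ten minutes.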